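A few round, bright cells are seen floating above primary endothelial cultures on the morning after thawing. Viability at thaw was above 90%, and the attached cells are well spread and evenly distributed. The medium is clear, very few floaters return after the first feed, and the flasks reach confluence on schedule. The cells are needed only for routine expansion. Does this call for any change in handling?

No, carry on as you are. A few floaters are normal the morning after thawing, since even a good vial contains some cells that won't reattach. Well-spread cells, clear medium and confluence on schedule all indicate healthy recovery. Keep the next-morning medium change, feed about every two days and passage at around 80 to 90% confluence.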